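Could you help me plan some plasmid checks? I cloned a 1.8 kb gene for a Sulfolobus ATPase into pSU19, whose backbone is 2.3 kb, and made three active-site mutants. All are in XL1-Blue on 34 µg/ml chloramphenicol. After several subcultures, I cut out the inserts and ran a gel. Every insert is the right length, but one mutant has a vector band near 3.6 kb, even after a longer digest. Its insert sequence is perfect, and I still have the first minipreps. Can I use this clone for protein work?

A pattern like this can arise when cells struggling with a cloned gene are also pressed by chloramphenicol. XL1-Blue carries the mobile element IS10, which can land between the promoter and coding sequence of this vector's cat gene, about 50 bp before the start codon. Its outward-facing promoters probably raise resistance, so those cells take over. The insert stays intact while the backbone gains 1.3 kb, which would turn your 2.3 kb into 3.6 kb. Even 25 µg/ml can select this form, and firmer selection should favour it further.

Set that preparation aside and proceed as follows.

1. Digest the first and latest minipreps side by side, using enzymes that release the insert without cutting IS10. Backbone bands at both sizes indicate a mixture.
2. Amplify across the cat promoter and sequence the product. IS10 flanked by a 9 bp duplication confirms the diagnosis. Your insert reads never covered this region.
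3. Check that about 10 µg/ml chloramphenicol suppresses untransformed cells, and go higher only as far as necessary.
4. Retransform with unaffected DNA and use that low dose in every plate and broth from the outset. This is the most important change. A verified IS10-free host is also worth considering, but DH5α, DH10B and JM109 may carry the element despite their listed genotypes.
5. Keep passages few, save the starting DNA and size both fragments before protein work. Screen each mutant, since one amino acid change can make a construct susceptible.
6. Test the dose yourself, because the evidence on doses is thin. Grow parallel cultures at 10 and 40 µg/ml, diluting 1:1000 daily for six days. Compare daily minipreps with the starting DNA and a stable control plasmid.

Mild selection lowers the risk without removing it, and insert deletions remain possible, so keep checking both bands.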